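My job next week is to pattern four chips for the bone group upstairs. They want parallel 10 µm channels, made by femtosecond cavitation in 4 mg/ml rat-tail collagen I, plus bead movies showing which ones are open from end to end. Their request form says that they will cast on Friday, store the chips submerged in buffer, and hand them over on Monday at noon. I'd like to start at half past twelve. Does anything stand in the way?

I would have to postpone if these gels were coming to me newly set, because channels this small in this collagen then close when the bubbles collapse. It takes a day's wait before writing to be sure of keeping them. But that day counts from gelation, and Friday to Monday gives me three, all spent in buffer. The handover doesn't restart the clock, so I have nothing to wait for. I'll begin at half past twelve, calibrate at their depth, write the channels, and film the beads after the bubbles clear.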